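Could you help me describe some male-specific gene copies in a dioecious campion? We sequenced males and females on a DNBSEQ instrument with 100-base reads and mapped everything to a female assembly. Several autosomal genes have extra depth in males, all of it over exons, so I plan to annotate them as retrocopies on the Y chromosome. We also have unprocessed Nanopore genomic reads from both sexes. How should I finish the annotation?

Hold off on that label. Complete Y copies give the same profile if their introns have diverged too far for short reads to align.

First map both sexes' Nanopore reads with a genomic aligner. Male excess across whole genes, with many more variants in introns, indicates complete duplicates. Then separately realign candidate reads, including clipped and unmapped ones, with splice-aware GMAP, because standard settings can miss real retrocopies. Genomic reads joining exons directly support retrotransposition. If neither pattern appears, annotate amplified exons of unresolved structure.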